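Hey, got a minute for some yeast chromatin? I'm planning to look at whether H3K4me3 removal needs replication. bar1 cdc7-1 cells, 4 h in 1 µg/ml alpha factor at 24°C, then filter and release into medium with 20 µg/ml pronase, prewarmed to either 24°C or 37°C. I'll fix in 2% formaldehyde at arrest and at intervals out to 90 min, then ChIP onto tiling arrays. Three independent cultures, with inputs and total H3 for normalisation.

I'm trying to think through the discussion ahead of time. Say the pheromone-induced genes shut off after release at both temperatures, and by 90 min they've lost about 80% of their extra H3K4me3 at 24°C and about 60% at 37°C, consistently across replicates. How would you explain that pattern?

Let's write down what remains: 20% of the extra mark at 24°C, where cells replicate, and 40% at 37°C, where cdc7-1 should prevent origin firing. That is a factor of two, just what we would expect from one round of dilution with new histones on top of a shared removal process.

Now we ask what else our handling does. Heat inactivates Cdc7, but it also causes a transient stress response and can alter demethylation, histone exchange and crosslinking. Total H3 helps with occupancy and recovery, but cannot correct rates. Faster removal at 37°C would make us underestimate replication's share. To explain the whole gap without replication, heat would have to slow removal by roughly 40%, assuming exponential decay. That is less likely, and a CDC7 strain at both temperatures would measure it.

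Pronase destroys alpha factor, but could it also clip our H3 tails? It cannot reach nuclei in intact cells, and little should survive fixation and washing into the lysate. Lingering pheromone isn't a persuasive explanation either, despite the generous dose for bar1 cells, because the genes shut off in both arms.

We also need the block to hold. Prewarmed medium should inactivate Cdc7 during the lag before S phase, and flow cytometry can confirm 1C DNA. Even complete escape would give only 50% loss through one round of dilution, so modest leakage cannot explain 60%.

We would therefore write that H3K4me3 removal does not require replication, but that replication speeds it up. Most of the excess disappears without S phase once transcription stops, plausibly through Jhd2 demethylation and histone exchange, while replication roughly halves what would otherwise remain. We shouldn't treat the 20-point gap as a fixed share, since both processes act on the same pool. Deleting JHD2 would test how much of the replication-independent loss is demethylation.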